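Whenever you put something into a system, you get the consequences of putting it there as well as the effect you intended. Pump acid and base into opposite sides of a shallow dish to make and unmake a surfactant, and the liquid swirls. You credit surface tension, but leave out a surfactant ingredient and it still swirls, possibly through buoyancy.

Or shake plant stems in a drug that blocks cell division, and collect shoots with twice the usual chromosomes. Some can turn up with the drug left out, perhaps because the handling is stressful. In each case the procedure imitates the agent.

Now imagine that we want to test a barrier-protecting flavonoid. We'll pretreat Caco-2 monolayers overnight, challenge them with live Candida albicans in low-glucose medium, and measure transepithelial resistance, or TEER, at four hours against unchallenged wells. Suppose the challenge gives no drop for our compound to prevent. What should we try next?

Think about what else the challenge involves. Our equivalent of the pumping and shaking is laying a crowd of cells across the path of the current. As it happens, yeast of different species raise TEER for about six hours, possibly just by lying there and multiplying. So this time the side effect conceals what we want to see. Junctions can be opening underneath, and we might abandon a perfectly good injury model.

We can't leave out the yeast and keep the same challenge, so we switch readouts and keep TEER for yeast-free work. Add Lucifer Yellow on top at 1 mg/mL with the inoculum. Measure fluorescence below at time zero and hourly for at least seven hours, checking cell death in parallel. If the flavonoid protects, less dye should cross than with yeast and vehicle.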